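It is tempting to call a polymer biodegraded once its carbon has left solution in a sludge test. Some of that carbon may never be metabolised, probably because fragments cling to solids, so the claim needs support from oxygen uptake.

Caliper measurements of small mouse cheek tumors are also too generous. The jaws enclose normal muscle, and a nearly absent tumor can still read large. Each method assigns a mixed total to one contributor, and errs most when that contributor is small.

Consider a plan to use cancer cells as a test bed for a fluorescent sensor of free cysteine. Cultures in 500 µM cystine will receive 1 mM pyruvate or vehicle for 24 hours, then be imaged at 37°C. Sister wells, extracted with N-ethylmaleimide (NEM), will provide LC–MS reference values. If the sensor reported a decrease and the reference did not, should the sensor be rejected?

The reference is itself a mixed total, liable to overstate its target. Alongside free cysteine it collects cysteine reversibly bound to pyruvate, just as the calipers collect muscle and the sludge test collects unmetabolised carbon. NEM liberates this portion by consuming the free form. A sound sensor could thus be rejected for detecting a real decrease.

The disagreement would settle nothing, since even 0.5 mM NEM can mask sequestration altogether. Instead, extract sister wells in 80% methanol without NEM and quantify 1DC and 3GC, the irreversible products of cysteine's reaction with triose phosphates inside cells. Normalise to labelled standards and confirm that triose phosphate levels are unchanged. Because these surrogates accumulate and give only relative values, judge the sensor by whether it agrees with their direction of change after sustained treatment.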